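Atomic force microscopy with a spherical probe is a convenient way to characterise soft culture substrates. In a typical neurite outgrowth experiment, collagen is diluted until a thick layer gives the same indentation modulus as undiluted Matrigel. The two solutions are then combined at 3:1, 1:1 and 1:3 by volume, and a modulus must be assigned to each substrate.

Indentation readings arise from connected networks resisting the probe, and that resistance falls faster than protein concentration. Blending dilutes both networks and can reduce collagen's fibril connections, outweighing any reinforcement. The blends therefore cannot simply inherit the matched value. Expect stiffness to hold near 25% Matrigel and drop below both pure gels at 50–75%. Evidence for those positions is limited, so indent at least three gels per blend, using one Matrigel lot. Wherever the substrate softens, differences in outgrowth cannot be attributed to ligands alone.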